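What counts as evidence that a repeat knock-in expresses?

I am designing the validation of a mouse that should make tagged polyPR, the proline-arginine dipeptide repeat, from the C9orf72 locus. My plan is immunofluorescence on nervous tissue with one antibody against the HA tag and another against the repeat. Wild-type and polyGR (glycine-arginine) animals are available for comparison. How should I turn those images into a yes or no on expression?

Best answer: An immunofluorescence image forms when antibodies bind their target in fixed tissue and give enough local signal to stand out from background. A protein can be present without meeting those conditions. In one heterozygous line with 400 PR repeats, both of your stains are blank at six months, although the mice express polyPR and lose roughly a fifth of their lumbar motor neurons by a year. The matching polyGR protein stains well for HA.

The polyPR might be too sparse or spread out to see. Antibodies might also miss its native shape, an untested idea that does not directly account for the tag failing. Whether other ages or lengths behave alike is unsettled, so test your own line in denatured lysate.

First, save unfixed brain or cord from each mouse you will section. Homogenize in RIPA plus 2% SDS and inhibitors, sonicate, then spin for 20 minutes at 13,000g at room temperature.

Next, measure the supernatant by Meso Scale Discovery sandwich immunoassay, capturing and detecting with anti-PR PR32B3 at 2 µg/ml. Run wild-type lysate for background and polyGR lysate for specificity. This picks up polyPR in three-month-old mice, so it is workable, though that does not prove it beats staining at a matched age.

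Then stain the paired sections with 3F10 anti-HA and PR32B3, both at 1:100. Add wild-type tissue, polyGR tissue as the tag control and, ideally, known polyPR aggregates. Repair any stain that fails its positive control before reading on.

If sections show specific signal, you have expression in those cells, while unstained cells may still contain some. If neither method shows anything, look into the transcript, the integrity of the repeat and the assay's sensitivity. If just the lysate is positive, you have learned that staining misses the protein, but not the reason. Your answer is then yes: write "expressed, localization unknown" and carry on with the model.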